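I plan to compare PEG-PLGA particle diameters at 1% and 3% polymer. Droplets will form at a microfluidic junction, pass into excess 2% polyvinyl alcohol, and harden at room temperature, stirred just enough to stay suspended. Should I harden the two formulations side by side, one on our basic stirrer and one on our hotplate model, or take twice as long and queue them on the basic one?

Most people would worry about droplets merging as they harden, but your excess of stabiliser guards against that.

What catches my eye is that equipment would change along with formulation. An instrument's bias is shared by all its replicates and can pose as a treatment effect. Where stirring breaks up the droplets, two models at the same rpm can give diameters about a third apart, probably through unequal agitation.

That requires the stirrer to be doing the breaking, however. Your droplets are already sized when they leave the junction, and their volume and polymer content determine the final particles. Such gentle stirring only keeps them suspended while the solvent leaves. Harden them side by side and compare diameters as usual.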